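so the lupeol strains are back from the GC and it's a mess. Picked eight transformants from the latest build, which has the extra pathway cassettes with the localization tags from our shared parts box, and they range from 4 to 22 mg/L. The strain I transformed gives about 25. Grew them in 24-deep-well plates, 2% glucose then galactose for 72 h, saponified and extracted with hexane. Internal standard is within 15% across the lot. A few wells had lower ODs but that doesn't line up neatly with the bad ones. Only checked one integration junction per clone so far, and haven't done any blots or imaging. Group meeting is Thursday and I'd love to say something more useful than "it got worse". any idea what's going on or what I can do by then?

My best bet is that the clones differ genetically, possibly having lost some of the original pathway. A bad tag alone should lower all eight similarly, so a fivefold spread suggests something more. Your internal standard and ODs argue against extraction or growth.

In order, I'd consider:

1. Recombination or incorrect integration. Reused promoters, terminators and tags can loop out cassettes or direct new DNA into the old ones, and one junction won't reveal that. PCR both junctions, across each insert, and the original pathway loci, with the parent as control. If the poor clones are rearranged, screen more or rebuild with fewer repeats.

2. Tags that impair or misplace enzymes. This is likeliest if intact clones still trail the parent. Sequence the shared parts and check which end each tag needs: SKL must be at the very C terminus, and mitochondrial presequences at the N terminus. Targeting can also pull intermediates away from lupeol synthase. Compare against the same cassettes untagged. If several enzymes carry lipid droplet anchors, they may compete for surface. That doesn't always cost yield, so check by anchoring one at a time, starting with lupeol synthase for its oily substrate, and comparing the best with your full set.

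3. Weak induction or burden. Extra GAL promoters can stretch Gal4, and leftover glucose or poor aeration adds scatter. Pregrow in raffinose or confirm glucose is gone before inducing. If the loss persists in intact, untagged clones, try fewer cassettes or extra GAL4.

Today, run the PCRs and patch everything on glycerol to catch petites, which often use galactose poorly. Also reopen your GC traces. Accumulated squalene suggests an epoxidase bottleneck, oxidosqualene points to lupeol synthase, and more ergosterol suggests flux went to sterols. Saponification can compromise oxidosqualene, so don't read much into its absence.

If time allows, regrow the parent and the best, middle and worst clones in triplicate on one plate. A 48 h induction will do for ranking, and if the ranking shuffles, suspect culture conditions.

On Thursday, show titer per OD beside the PCR results and say: "None of eight beat the parent, though the best may be within noise. I'm separating integration problems from tag effects, and the untagged control is next."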